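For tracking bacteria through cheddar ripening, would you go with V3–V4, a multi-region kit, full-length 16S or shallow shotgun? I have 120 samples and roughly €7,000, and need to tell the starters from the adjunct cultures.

I'd use full-length 16S, provided your starters and adjuncts are different species. It readily separates Lactococcus from adjuncts such as Lactobacillus helveticus and the Lacticaseibacillus casei group. Aim for 10,000 to 20,000 PacBio HiFi or current Nanopore reads per sample. About €58 each is usually workable if you extract the DNA yourself, but get quotes.

The alternatives rank as follows:

1. Shotgun is better if the cultures share a species, or you must distinguish an adjunct from wild relatives. Strain tracking needs culture genomes and more than shallow depth for minority members, so sequence perhaps 30 to 40 samples deeply.
2. V3–V4 is the economical choice if the cultures belong to different genera, and leaves money for strain-specific qPCR.
3. A multi-region kit resolves more than a single region, though close relatives often still match across all its amplicons. Its main advantage over full-length 16S is with degraded DNA, so it offers little here.

Ask the supplier what's in each blend before ordering, and sequence the cultures alongside the cheeses. For extraction, homogenise in warm 2% trisodium citrate, remove the fat, and bead-beat the pellet briefly.

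DNA from dead starter cells lingers during ripening, so add plate counts or PMA treatment at key time points, before freezing the samples.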